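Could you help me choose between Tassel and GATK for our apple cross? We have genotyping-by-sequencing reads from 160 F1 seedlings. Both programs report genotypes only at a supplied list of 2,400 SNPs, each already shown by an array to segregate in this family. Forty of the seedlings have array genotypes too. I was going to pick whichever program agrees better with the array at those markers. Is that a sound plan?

Your supplied list contains only confirmed segregating SNPs, so your plan is sound. Comparing shared markers misleads when callers also discover sites, because false heterozygotes can turn monomorphic positions into spurious SNPs that the comparison never examines. Your output contains no such positions.

For the forty seedlings, divide disagreements with the array by the number of genotypes compared. Repeat at several genotype quality cutoffs, since the programs use different scales. Then take the caller that disagrees less when both retain a similar number of calls.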